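Why might a potent chemical do nothing? A fully dissolved, greasy insecticide can leave citrus psyllids alive until a trace of wetting agent is included. The additive probably helps it across the insects' waxy exterior.

Similarly, peroxide bonds sulfur atoms on a protein's outside but can spare those tucked within for days, probably because it cannot get in. Adding copper lets the reaction proceed. Both failures appear to concern access.

**Exercise**

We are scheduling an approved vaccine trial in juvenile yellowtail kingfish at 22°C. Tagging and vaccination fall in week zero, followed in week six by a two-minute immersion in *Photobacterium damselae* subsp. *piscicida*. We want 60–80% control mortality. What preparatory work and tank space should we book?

**Solution**

By week six, the agent will face a healed surface, and sealed targets tend to respond weakly. Skin and mucus are the probable counterparts of wax and protein fold, so too few controls would die to demonstrate protection.

Time booked for titration alone would probably be wasted. Short baths yield low, unreliable mortality in intact kingfish even at 10⁷ CFU/mL. Modest evidence shows that a 1–2 mm tail cut, made under anesthesia just before immersion, makes deaths track dose.

Secure approval for wounding now, and pilot 10⁴–10⁷ CFU/mL in week three, using about 20 cut fish per dose across two tanks. For week six, book shared tanks for the marked groups, since uninjured tankmates rarely become infected, and divide cut, sterile-bath controls between those tanks and separate water.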